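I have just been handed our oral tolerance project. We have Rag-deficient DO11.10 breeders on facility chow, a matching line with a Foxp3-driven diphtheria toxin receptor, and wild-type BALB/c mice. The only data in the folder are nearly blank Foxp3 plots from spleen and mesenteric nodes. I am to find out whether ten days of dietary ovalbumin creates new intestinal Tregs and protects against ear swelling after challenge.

Those plots cannot tell me what is in the gut. Even without ovalbumin, these mice can exceed wild-type Foxp3+ percentages among intestinal CD4+ T cells while having essentially no thymic Tregs. Wild-type lamina propria runs at roughly 10–30%, so assuming under 1% could put me out more than tenfold. Cross-reactive food or microbial antigen probably drives conversion, helped by local TGF-β and retinoic acid.

My priority is therefore to measure untreated mice beside wild type. I need thymus, spleen, nodes, small and large intestinal lamina propria, and small intestinal epithelium. The evidence is narrow, the antigen is unidentified and other labs' results are mixed, so only this will show what our colony does.

Diet comes next. I will compare chow with purified casein diet begun before weaning, expecting a reduced but persistent background. My ovalbumin group needs a control on exactly the same base diet. I will also use counting beads, since a high fraction of a sparse population may be few cells.

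If untreated gut stains positive, I will check that the cells bind the clonotypic antibody KJ1-26, are missing from thymus and decline on purified diet before blaming the stain. I will not infer thymic origin from Helios, Neuropilin-1 or Treg-specific demethylation, because background cells can match wild-type Tregs on all three. CD101 tends to mark most of them, but also about a quarter of wild-type Tregs, so it is only supportive.

An increase after feeding could still be expansion. To show new conversion, I will give diphtheria toxin to the receptor line and confirm depletion in the gut before starting ovalbumin. My fallback is transferring sorted naive Foxp3-negative cells into congenically marked hosts.

Finally, I will challenge the ears of fed and unfed mice. Background Tregs need not protect, whereas feeding should yield more numerous, more activated Tregs. I will claim tolerance only if swelling falls.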